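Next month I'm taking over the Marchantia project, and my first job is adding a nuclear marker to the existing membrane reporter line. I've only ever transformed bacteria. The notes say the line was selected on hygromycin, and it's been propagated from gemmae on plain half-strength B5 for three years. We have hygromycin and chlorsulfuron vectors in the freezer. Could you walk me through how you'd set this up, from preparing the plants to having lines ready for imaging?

Use chlorsulfuron, since the line already carries hygromycin resistance. First confirm that the membrane reporter still fluoresces, then put a contrasting nuclear marker into Agrobacterium GV3101.

Grow gemmae for two weeks on half-strength B5 at 22 °C in continuous light. Remove the apical notches, quarter the thalli, and regenerate about 100 pieces for three days with 1% sucrose. Shake with Agrobacterium for three days in liquid medium containing 2% sucrose and 100 µM acetosyringone. Wash, then plate on 0.5 µM chlorsulfuron with 100 mg/L cefotaxime, including uninfected controls.

Pick resistant plants after three or four weeks. They can be chimeric, so reselect single gemmae and image the following gemma generation, keeping at least three independent lines with both signals. Allow about three months.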